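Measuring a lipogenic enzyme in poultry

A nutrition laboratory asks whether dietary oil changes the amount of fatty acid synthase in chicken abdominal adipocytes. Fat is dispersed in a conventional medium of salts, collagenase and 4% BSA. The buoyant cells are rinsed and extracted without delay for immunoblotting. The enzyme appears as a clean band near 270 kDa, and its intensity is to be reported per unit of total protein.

A total protein measurement includes every protein in the tube, whatever its origin. Adipocytes supply very little, whereas 5 µL of this medium supplies 200 µg of albumin. Rinsing reduces the contamination without dependably eliminating it.

The error follows the relation cellular load = nominal load × (1 − f), where f is albumin's share of measured protein. A share of one quarter makes normalized expression about a quarter too low. This applies even to a clean band far from albumin, because the fault lies in the denominator.

The remedy is to disperse the tissue without BSA and never introduce it afterward. Minced fat is shaken with 0.05% collagenase I for 45–60 minutes at 37°C, filtered, and rinsed three times. Two parts cells are extracted with one part 1% SDS containing protease inhibitors, and the aqueous layer is recovered after 10 minutes at 14,000 × g.

Because effects on recovery are sparsely documented, a laboratory should first run both media on one fat pad, comparing yield and residual BSA.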